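Dear student,

Blotting for glutamate chains is meant to show how well the enzyme TTLL11 modifies tubulin. In HEK293T cells, though, an unidentified protein runs between the tubulins and stays modified when the enzyme binds microtubules poorly, flattering defective mutants.

Gas chromatography can similarly flatter leaves engineered to make taxadiene. An enzyme added to boost production instead raises a native compound that emerges at almost the same moment, suggesting a gain. Each measurement lumps a neighbour in with its target.

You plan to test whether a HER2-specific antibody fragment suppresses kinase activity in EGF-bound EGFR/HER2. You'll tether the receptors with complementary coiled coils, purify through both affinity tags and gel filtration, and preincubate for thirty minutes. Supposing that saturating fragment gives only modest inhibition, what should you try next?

Your dimer peak may also include a neighbour, the EGFR homodimer. Like that middle band, it would keep signalling when the real target stopped, and you might abandon an effective fragment.

Before changing antibodies, find out what the pool contains. Such preparations can be roughly half homodimer, though evidence is slight and nobody knows how it gets through. Measure the molar EGFR:HER2 ratio, R, by quantitative mass spectrometry. For these two species, the heterodimer fraction is 2/(R + 1). Since size separates them poorly, try replacing EGFR's dimerization arm with a flexible linker, which disrupts homodimers yet preserves HER2 pairing and phosphorylation. Recheck the ratio, then repeat your titration.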